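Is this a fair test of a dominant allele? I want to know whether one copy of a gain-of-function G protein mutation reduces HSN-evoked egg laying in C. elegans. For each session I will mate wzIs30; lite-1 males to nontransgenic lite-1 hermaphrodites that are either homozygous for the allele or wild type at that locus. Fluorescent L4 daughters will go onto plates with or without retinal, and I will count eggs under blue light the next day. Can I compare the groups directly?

The HSN abnormalities associated with wzIs30 occur in animals carrying two copies, while animals with one have normal-looking HSNs, according to bench observation that has not been put into numbers. This matters when people compare true-breeding transgenic stocks, because a background that was more prone to the developmental defect could appear to have impaired signaling.

Your mothers are nontransgenic, so every fluorescent daughter has exactly one copy, inherited from her father. That covers both suggested causes. She has the lower transgene dose, and she has a normal maternal chromosome opposite any recessive mutation near the insertion. Since you mate anew for each session, no homozygotes from selfing enter the assay either.

The rest of the genetics suits your question. All daughters are homozygous for lite-1, and the test group has the single copy of the dominant allele that you want to study. One copy of wzIs30 evokes laying reliably in controls, and your no-retinal plates show what light does alone. Run the experiment as written and compare the two groups' egg counts directly.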